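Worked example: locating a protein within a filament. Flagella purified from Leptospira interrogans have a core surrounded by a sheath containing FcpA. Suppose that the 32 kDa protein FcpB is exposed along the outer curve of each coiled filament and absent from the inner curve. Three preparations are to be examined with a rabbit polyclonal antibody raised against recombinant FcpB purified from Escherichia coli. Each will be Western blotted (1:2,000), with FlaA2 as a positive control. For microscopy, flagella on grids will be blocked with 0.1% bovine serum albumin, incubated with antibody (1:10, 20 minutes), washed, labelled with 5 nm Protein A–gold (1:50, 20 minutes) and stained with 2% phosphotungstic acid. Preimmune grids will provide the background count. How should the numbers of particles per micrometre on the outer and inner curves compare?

If your counts misled you despite clean preimmune grids, one explanation would be immune antibodies recognising another flagellar protein, particularly FcpA. Preimmune serum cannot reveal that, and the FlaA2 control says nothing about it. However, your immunogen came from E. coli, so it could not carry co-purified leptospiral proteins, and FcpA and FcpB are distinct in sequence despite their names. Cross-reaction strong enough to erase the asymmetry would probably also give an extra band on your blots. I think it unlikely, although flagella from an fcpB mutant would settle any unexpected labelling.

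The other step your controls cannot see is the assignment of each particle to a side. Antibody and Protein A can place the gold roughly 10–20 nm from its epitope, comparable to a filament width of roughly 20–25 nm. Some particles will therefore lie over the filament, and occasional ones will appear on its inner side. To equalise the counts, though, the gold would have to cross the midline about half the time, which is implausible when it is tethered to the outer face. The coils also tend to settle flat, preserving their inner and outer curves.

You should therefore see many more particles per micrometre on the outer curve, with the inner curve at or slightly above the preimmune background. Score clearly curved stretches that don't overlap, using the midline to assign sides. The absolute density will depend on labelling efficiency, but the outer excess should be clear in all three preparations.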